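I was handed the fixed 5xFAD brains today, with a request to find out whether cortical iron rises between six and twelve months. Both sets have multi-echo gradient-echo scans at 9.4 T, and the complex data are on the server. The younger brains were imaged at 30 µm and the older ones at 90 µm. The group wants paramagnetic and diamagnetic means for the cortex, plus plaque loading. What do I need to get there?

My first problem is that age and voxel size change together. With DECOMPOSE-QSM in this tissue, going from 30 to 90 µm raises mean paramagnetic susceptibility (PCS) and lowers diamagnetic magnitude (|DCS|). I might have expected cancellation to shrink both, but their balance shifts, so the older brains could look richer in iron without being so. Small, mainly diamagnetic plaques probably get diluted and their fields poorly sampled.

I must therefore compare ages at 90 µm, and use the fine scans to measure the bias.

1. I will denoise the complex data and drop noisy late echoes, keeping about 3–15 ms.
2. I will crop the younger brains' k-space to 45, 60 and 90 µm at a fixed field of view.
3. For every dataset, I will run unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in physical units. Averaging finished maps would miss the reconstruction bias.
4. In matched cortical regions without vessels or artifacts, I will plot net susceptibility, |DCS|, PCS and |DCS|/(|DCS|+PCS) against voxel size. These curves give me the size of each shift.
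5. I will detect plaques on DCS and divide plaque volume by region volume for loading. At 90 µm I should expect to lose over half the loading and nearly all the counts. Plaque means stay separate from regional means, since coarse scans select larger plaques.

Then I will check that PCS plus signed DCS approximates the echo-averaged map, although that cannot validate the split. I also need manual labels and amyloid and ferritin stains, because neither component is specific, and even 30 µm misses or merges plaques.

The evidence for this bias is limited, so I cannot borrow a correction factor. I will report an age difference only if it holds at matched resolution.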